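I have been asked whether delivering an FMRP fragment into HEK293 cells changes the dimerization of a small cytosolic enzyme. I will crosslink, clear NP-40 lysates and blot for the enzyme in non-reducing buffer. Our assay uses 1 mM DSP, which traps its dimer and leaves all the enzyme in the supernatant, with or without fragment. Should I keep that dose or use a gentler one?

The familiar worry is that DSP bridges will break before the gel, but my buffer contains no reductant.

More interesting is that I will judge whole cells from a supernatant. That goes wrong when the molecules of interest leave with the debris, so that those remaining are a biased sample. The FMRP fragment invites exactly this: millimolar DSP puts most of it in the pellet, probably by linking its assemblies together, and I would start around 10 µM if I were pulling it down.

It may well sediment in my tubes too. However, the fragment is only the treatment, and has done its work before lysis. My answer comes from the enzyme, none of which is discarded in either group, so the spin cannot change its dimer-to-monomer ratio. I will keep 1 mM and run the assay as written.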